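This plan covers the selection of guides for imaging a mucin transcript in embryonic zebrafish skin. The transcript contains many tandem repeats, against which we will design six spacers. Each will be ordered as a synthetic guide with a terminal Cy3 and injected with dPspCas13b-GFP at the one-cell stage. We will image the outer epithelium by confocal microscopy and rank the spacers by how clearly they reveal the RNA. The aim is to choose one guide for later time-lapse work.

All six guides will carry Cy3 on the 5′ spacer end and have a native 3′ direct repeat. Cy3 on the repeat abolishes RNA labeling by dPspCas13b in these embryos, perhaps by altering the guide structure that the protein recognizes. A screen ordered that way could discard a good spacer as inactive. In contrast, synthetic guides with Cy3, 2′-O-methyl 3′-phosphorothioate or both at the spacer end give better signal-to-noise than unmodified, in vitro transcribed guides.

Each embryo will receive about 1 nL of 5.6 µM protein (0.9 ng) with 8.4 µM guide. Efficiency differs among spacers even with the dye correctly placed, so we will test all six with identical chemistry, developmental stage and imaging settings.

Ranking will use signal-to-noise in the GFP channel. Cy3 guides also form nonspecific cytoplasmic spots, so a spot seen only in Cy3 will not count as mucin RNA. We will check the leading candidates by single-molecule FISH and advance the highest-ranked 5′-Cy3 guide whose GFP spots coincide with the transcript.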